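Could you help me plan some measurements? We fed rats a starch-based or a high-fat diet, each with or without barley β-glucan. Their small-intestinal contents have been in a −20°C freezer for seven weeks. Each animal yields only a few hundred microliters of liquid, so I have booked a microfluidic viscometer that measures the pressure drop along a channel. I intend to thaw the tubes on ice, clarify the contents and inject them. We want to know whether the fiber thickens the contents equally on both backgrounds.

Add a heating step, and measure every sample with and without it. Freezing can conceal virtually all the viscosity due to β-glucan, probably by forming aggregates that a cold thaw leaves undissolved. The loss occurs in the sample, so your instrument is as vulnerable as any other, and all four groups could look alike.

1. Thaw and mix the contents, keeping a little uncentrifuged material for a pilot.
2. Use that material to compare heating before and after centrifugation. Spinning first might discard aggregates, while heating first might extract polymer that never dissolved in the rat. The better order is unsettled, so choose one and keep to it. The steps below assume that you spin first.
3. Centrifuge for 10 minutes at 12,000 × g and make two aliquots of each supernatant.
4. Seal one tightly, hold it at 80°C for 10 minutes, mix it and let it cool. Leave its partner unheated. Include both unsupplemented groups, whose viscosity may roughly double with heat alone.
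5. Run both aliquots at matching settings, such as 20°C and 129 s⁻¹ if your chip allows. Check its pressure limit, since heated samples may be ten to over a hundred times thicker.
6. Report both sets. Within each background, calculate the fiber effect as heated supplemented viscosity minus heated unsupplemented viscosity.
7. Fit log heated viscosity against fiber, background and their interaction. The interaction tests whether the fold increase differs between backgrounds.

If any heated liquid remains, cool it and add lichenase. A drop toward control values points to β-glucan as the thickener.

Describe your result as the thickening capacity recoverable after storage. Its agreement with viscosity in the living gut has not been established. To check, measure some new contents fresh and again after freezing, with and without heat, and express each stored value as a fraction of the fresh one.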